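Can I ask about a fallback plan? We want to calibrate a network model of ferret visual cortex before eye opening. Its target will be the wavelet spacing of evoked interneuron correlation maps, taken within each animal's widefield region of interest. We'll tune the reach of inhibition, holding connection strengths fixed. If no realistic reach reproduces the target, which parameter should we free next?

Your target is itself the output of a fit that presumes repetition. Such fits supply a length even for data that never repeat, probably by responding to the place where the data are cut off.

These young evoked maps can be nearly flat out to the region's perimeter, yet yield a longish, respectable wavelength. With enough free parameters your model might match it, and you would have inferred circuitry from the shape of an imaging region.

Before freeing anything, check that the target is distinguishable from the fit to a featureless map. Put a constant correlation into each animal's region, run exactly the same wavelet analysis, and make a paired comparison with the real estimates. Keep the target only if they differ and the maps show recurring patches. Failing that, drop spacing as a constraint for this dataset.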